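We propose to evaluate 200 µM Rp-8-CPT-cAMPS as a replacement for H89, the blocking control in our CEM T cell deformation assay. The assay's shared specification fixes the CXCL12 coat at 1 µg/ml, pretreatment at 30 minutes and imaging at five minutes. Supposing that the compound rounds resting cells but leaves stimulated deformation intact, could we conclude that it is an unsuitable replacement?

A competitive drug that works only at rest usually makes me hesitate, because stimulation can raise its competitor and conceal the target's involvement. That may well happen here. Despite acting through Gi, CXCL12 raises cAMP in CEM cells, partly via calcium, and probably overwhelms the antagonist. Anyone asking whether PKA contributes would need to cut the chemokine three- to fourfold before blaming H89's other targets.

You, however, are asking whether this treatment blocks an assay whose coat is fixed. A control that fails through competition is as useless to you as one that fails for any other reason, and success on a weaker coat wouldn't change that. Run the comparison as proposed. If deformation persists, keep H89 and record that the replacement is unsuitable under the specified conditions.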